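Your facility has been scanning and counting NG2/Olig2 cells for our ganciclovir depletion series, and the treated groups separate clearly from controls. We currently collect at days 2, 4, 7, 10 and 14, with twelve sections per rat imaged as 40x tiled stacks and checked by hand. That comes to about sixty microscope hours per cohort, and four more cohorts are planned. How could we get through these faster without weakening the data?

I'd move to about six sections per rat, imaged at 20x, with automated counting and spot checks. Keep the number of rats, because variation between animals usually limits your statistics far more than sampling within them. Halving the sections and covering four times the area per tile should bring a cohort down to roughly 10 to 15 microscope hours.

You can test the first change without any new imaging. Recalculate the existing results using every second section, then every third, and compare each rat's density and the group confidence intervals with the full set. If six sections agree within about 10%, use six, evenly spaced from a random start. Four may be enough for controls versus near-complete depletion, but patchy or recovering tissue needs more.

For imaging, use a 20x objective of about 0.75 to 0.8 NA, pixels around 0.6 µm and z steps of 1.5 to 2 µm through a fixed depth. Outline the region on a quick overview, tile only that, and queue slides overnight with a focus map. Keep a few 40x stacks for morphology and figures. If a spinning disk or slide scanner is available, it may save more again.

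For counting, detect Olig2 nuclei with StarDist or Cellpose and classify them by the surrounding NG2 signal, which is easier than segmenting branched cells. Your hand-checked images make a good validation set. Include depleted and recovering tissue, where debris and enlarged cells cause most errors, then check a random 10% blind. Rescan three or four existing rats at 20x before switching, and stay at 40x with fewer fields if the counts disagree.

I'd keep all five time points if the time course is part of the result. If the remaining cohorts only need to confirm depletion, image the onset, lowest point and final day, with matched controls. Store the spare sections in cryoprotectant at −20°C so that you can always fill in later.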